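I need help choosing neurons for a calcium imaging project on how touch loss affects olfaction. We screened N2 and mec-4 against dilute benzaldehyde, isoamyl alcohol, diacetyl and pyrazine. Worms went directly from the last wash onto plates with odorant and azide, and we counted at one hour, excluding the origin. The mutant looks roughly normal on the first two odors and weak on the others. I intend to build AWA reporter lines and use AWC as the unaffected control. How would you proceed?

Repeat the behavioral screen before treating AWC as unaffected. Coming out of a wash, mec-4 worms remain in clumps for about 15 minutes. N2 sets off while the gradient is fresh, and the mutants start after the odor has been evaporating and spreading. Removing the origin from the counts leaves that handicap in place. Your apparently normal AWC response could conceal an enhancement, and the AWA deficit could be exaggerated.

Use this schedule for both genotypes, with several dilutions of each odor. Include 1:10,000 benzaldehyde and isoamyl alcohol.

1. Transfer washed worms to the center of an unseeded 9 cm plate free of odorant and azide, and wick off the buffer.
2. Allow 15 minutes, then inspect for clumps. This step matters most. If the mutant needs longer, give N2 the same extension.
3. Pipette 1 µL of odorant on one side and 1 µL of solvent opposite.
4. After five more minutes, add 1 µL of 1 M sodium azide to each position. Holding it back avoids trapping animals during dispersal.
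5. Keep the plates at 18–22°C for more than two hours, for example 2.5 hours throughout.
6. Count paralyzed worms in one microscope field centered on each spot and compute (odor − control) / (odor + control). Adding the other worms to the denominator would drag a slow strain toward zero.

Record the proportion trapped, distrust plates where few arrive, and confirm that solvent alone gives an index near zero. The penalty from immediate odor presentation has not been measured, so include your original schedule to see how much it matters for your allele.

Then choose the neurons. If mec-4 exceeds N2 on benzaldehyde and isoamyl alcohol, AWC becomes an imaging target and cannot serve as your unaffected control. If the diacetyl and pyrazine deficits persist, AWA remains worth imaging too. Both can be true in the same mutant.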